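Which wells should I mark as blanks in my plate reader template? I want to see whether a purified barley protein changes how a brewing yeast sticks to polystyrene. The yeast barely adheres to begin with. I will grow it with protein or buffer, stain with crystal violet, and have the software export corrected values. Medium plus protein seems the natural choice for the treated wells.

Mark them all as samples for now and export the raw absorbances. You need to see whether your proposed blank is usable before the software subtracts it.

With PLL lectins and the weakly adherent bacterium Photorhabdus laumondii TT01, medium plus protein retains more crystal violet than culture plus protein. The corrected biofilm is then below zero, which is impossible. Yeast and barley protein may or may not do this, but checking takes only a few wells.

Put yeast with protein, yeast with buffer, sterile medium with protein and sterile medium with buffer on one plate. Use three or more wells each, with matched additions and identical handling.

If either sterile set is clearly darker than its yeast counterpart, it does not represent the background in those wells. Subtracting it can make an inactive protein look as though it prevents adhesion, and rounding negatives up to zero won't help. In that case, leave blanking off, test for a staining difference between the two yeast groups, and give the sterile sets their own bars.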